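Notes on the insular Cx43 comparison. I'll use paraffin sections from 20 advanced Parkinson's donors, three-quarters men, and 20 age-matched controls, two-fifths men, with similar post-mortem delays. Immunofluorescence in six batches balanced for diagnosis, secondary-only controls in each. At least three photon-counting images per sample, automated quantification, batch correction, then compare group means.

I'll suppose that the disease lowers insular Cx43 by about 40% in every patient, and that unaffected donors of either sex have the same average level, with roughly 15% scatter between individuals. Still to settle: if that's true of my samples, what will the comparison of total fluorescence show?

Let's start with the uneven groups: we have 15 men among the patients and eight among the controls. That could bias the comparison if sex affected Cx43, with the bias being the sex difference multiplied by the 35-percentage-point imbalance. But we've supposed that unaffected men and women have the same average, and that the disease takes 40% off in everyone, so the bias is zero. Even a 20% sex difference would shift the comparison by only about 7%, far short of creating or hiding our effect.

Next, we should ask how much of the fluorescence is Cx43. Aged, fixed cortex contains lipofuscin, and photon counting records that light too. With matched ages and the same region, we'd expect broadly similar background in both groups, which would dilute the percentage drop. If background were a fifth of the control signal, for example, our 40% loss would read as 32%. To erase the difference, patients would need extra autofluorescence equal to 40% of the normal specific signal. That is unlikely with a working stain for an abundant astrocytic protein, and our secondary-only sections would show it. Since the batches are balanced for diagnosis, batch correction should also preserve the difference.

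Now we can set the effect against the scatter. With 15% variation and 20 donors per group, the standard error of the difference is roughly four to five percent of the control mean. A 40% drop is around eight or nine standard errors, leaving plenty of room for staining and imaging noise.

So we should see clearly lower total fluorescence in the Parkinson's group, at about 60% of control once background is subtracted, and somewhat higher if it is left in. Under your assumptions, that difference reflects the disease, and the sex imbalance doesn't change it.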